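Repression models are meant to predict how far a promoter can be shut down. For T7-family promoters in E. coli they promise too much, because expression continues at saturating repressor and grows with promoter strength and polymerase supply. My note from this reading is that "off" leaves a residue whose importance depends on what amplifies it.

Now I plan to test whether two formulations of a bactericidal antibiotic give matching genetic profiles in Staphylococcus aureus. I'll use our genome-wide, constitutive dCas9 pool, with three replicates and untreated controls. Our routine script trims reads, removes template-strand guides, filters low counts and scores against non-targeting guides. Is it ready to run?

One filter writes off a whole category as inactive, and that will fail wherever a small effect is amplified. My leak is mild template-strand repression, and my amplifier is the dosage sensitivity of ribosomal genes, whose partial knockdown favours tolerance. Their strong guides will already have dropped out, so the two filters together would remove translation from both profiles.

The script needs changing first. I'll retain template-strand guides in their own table as partial loss-of-function alleles, and score them for essential genes with fewer than two usable coding-strand guides. I'll mark flat scores inconclusive, then compare the ribosomal shift, as a class, between formulations.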